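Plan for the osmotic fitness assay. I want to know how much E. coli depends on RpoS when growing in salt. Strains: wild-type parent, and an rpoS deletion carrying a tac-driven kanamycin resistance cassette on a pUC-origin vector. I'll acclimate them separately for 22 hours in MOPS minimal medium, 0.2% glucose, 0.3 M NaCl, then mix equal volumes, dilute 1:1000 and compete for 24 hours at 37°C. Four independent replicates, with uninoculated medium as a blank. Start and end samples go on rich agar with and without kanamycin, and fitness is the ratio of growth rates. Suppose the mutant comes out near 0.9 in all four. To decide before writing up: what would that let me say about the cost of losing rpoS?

A 1:1000 dilution allows about ten doublings, so a fitness of 0.9 means that the mutant completes roughly one fewer than its parent, halving their ratio. RpoS supports osmotic adaptation, including trehalose synthesis, so such a deficit is plausible. However, the strains also differ in carrying a plasmid.

A pUC origin gives up to hundreds of copies per cell at 37°C, and the strong tac promoter will be largely unrepressed because ordinary chromosomal LacI levels cannot cover so many operators. Making that DNA and resistance protein in minimal medium could easily cost roughly 5 to 20 percent in growth rate. Only 10 percent is needed to explain the whole result, and acclimation does not remove the burden.

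Plasmid loss adds a second bias. Without selection, mutants that lose the vector become kanamycin-sensitive and are counted as wild type. Loss in about a third of the final mutant population would by itself mimic the result. That is less likely than the growth burden, but smaller losses push in the same direction.

The result would therefore show only that the plasmid-bearing mutant is about 10 percent less fit by this assay than the plasmid-free parent. It would establish neither the size nor the existence of a cost of losing rpoS. Before writing up, the competition should be repeated with plasmid-free strains and a chromosomal marker verified as neutral, with and without added salt. Competing the parent carrying the vector against the unmarked parent would show how much the marker contributed.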